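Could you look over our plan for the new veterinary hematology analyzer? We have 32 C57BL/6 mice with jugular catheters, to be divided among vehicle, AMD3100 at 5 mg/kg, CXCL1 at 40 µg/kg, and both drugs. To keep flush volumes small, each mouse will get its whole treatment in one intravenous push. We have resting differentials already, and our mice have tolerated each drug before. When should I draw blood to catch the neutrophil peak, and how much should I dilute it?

Change the single push before you work out any dilutions. At these doses, AMD3100 and intravenous CXCL1 given simultaneously can rapidly kill mice, even wild types. Your experience with each drug separately does not establish that they are safe together. The same doses have been tolerated with AMD3100 given 20 minutes ahead.

1. Prepare separate syringes, and draw a fresh baseline sample from each mouse.
2. Give AMD3100 and flush the catheter, so that no residual drug enters with the next dose. Wait 20 minutes, then give CXCL1 and flush again.
3. Try this in a few catheterized mice before committing the cohort. Agree on humane endpoints beforehand, and watch continuously after CXCL1. If there is distress, stop and reconsider dose, route and interval.
4. Put every group on that timetable, substituting vehicle for any omitted drug. Call the second injection time zero.
5. Draw small samples at one, two and three hours to locate the peak.
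6. Divide each absolute neutrophil count by that mouse's baseline. Report the counts too, since a low baseline inflates the ratio.

For the analyzer, expect about eight times baseline with CXCL1 and something broadly similar with AMD3100. The staggered pair is roughly additive, at about 10 to 14 times baseline. Start by diluting those samples twofold more than single-drug samples, and adjust after the pilot. Confirm that combination mice stay well and have higher counts than both single-drug groups.

The evidence for lethality is thin, comes mainly from work in irradiated, marrow-reconstituted males, and is mixed across laboratories. The risk to your unirradiated animals is unquantified, which is why you should check tolerance through your own catheters. Keep the order and the full interval, because shorter gaps and the reverse order have no established record. The extra flush and wait cost very little.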